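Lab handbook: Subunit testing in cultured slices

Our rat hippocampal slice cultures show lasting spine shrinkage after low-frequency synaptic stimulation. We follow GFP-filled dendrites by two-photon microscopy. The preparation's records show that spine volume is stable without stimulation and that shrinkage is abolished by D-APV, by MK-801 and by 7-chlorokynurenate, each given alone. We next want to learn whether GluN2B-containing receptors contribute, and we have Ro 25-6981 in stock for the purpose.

The pore blocker MK-801 abolishes shrinkage in these cultures, as does glycine-site blockade. Both treatments leave glutamate free to bind, so this response evidently needs ion flow. Ro 25-6981 gives false negatives when agonist binding drives shrinkage without current, in which case both treatments would have spared it. That concern does not apply here, so use the usual inhibitor.

1. Assign sister cultures from each animal to Ro 25-6981 or vehicle, so that differences between animals affect both groups equally.
2. Preincubate at the usual selective concentration, around 1 µM, and keep the drug present throughout. Inhibition develops slowly and must be established before induction.
3. Image about 15 spines on several dendritic segments every 4 minutes for a 30-minute baseline. This keeps one unusual branch from dominating the result.
4. Deliver the established stimulation and image for another hour. Keep the protocol unchanged, because the evidence for ion flow applies to this form of induction.
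5. Calculate F/F₀, where F is integrated spine fluorescence after background subtraction and correction for overall brightness, and F₀ is its baseline mean. With a cell fill, this ratio tracks relative volume.
6. Reject experiments whose fitted baseline drifts more than 7%, since drift can imitate a small volume change.
7. Compare groups at 50–60 minutes using animals as replicates, because spines from one animal are not independent. Begin with eight or nine animals and adjust for pilot variance.
8. Confirm in parallel recordings that the drug reduces isolated NMDA receptor responses, so that inactive stock cannot explain a negative result.

Read reduced shrinkage as evidence that GluN2B-containing receptors contribute. If shrinkage is unchanged, the current remaining under the drug may be sufficient to support it.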